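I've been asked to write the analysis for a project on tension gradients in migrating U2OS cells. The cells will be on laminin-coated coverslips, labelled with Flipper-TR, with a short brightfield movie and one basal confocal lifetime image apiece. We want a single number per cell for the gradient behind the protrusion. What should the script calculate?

A cell mask will label every pixel as basal, including those where the top and bottom of the cell converge. When a method can't separate close companions, it attributes both to the one being studied. I remember this from neuromelanin, a brain pigment whose first NMR extract contains clinging trace compounds that are easily assigned to the pigment itself.

Here the companion is unadhered membrane, known to read about 0.25 ns longer than membrane stuck to glass. It probably accounts for the high rim in the outer 1–2 µm, which survives both retraction and actin arrest. A simple edge-to-interior difference would therefore report a gradient even in a stalled cell.

I want the gradual decline that continues 10 µm or more inward. The script will identify front and rear from the movie and average lifetime in 0.5 µm distance bins. It will cut where the pooled rear profile levels off, provisionally 2–3 µm, then report the front slope from there to 10–12 µm. Shifting the cutoff 1 µm inward should barely change that slope.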